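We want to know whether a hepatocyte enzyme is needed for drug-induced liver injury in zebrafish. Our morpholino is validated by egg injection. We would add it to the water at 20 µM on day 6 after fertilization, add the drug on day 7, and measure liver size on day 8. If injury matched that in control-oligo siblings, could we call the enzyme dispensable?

An inactive oligo would be the usual worry, but yours is validated.

Your target, however, lies away from the cells that take in the reagent. When entry depends on specialized bulk drinking, the drinkers can get an effective dose while the rest of the animal goes untreated.

Here those cells line part of the gut, and there is no basis for assuming delivery to hepatocytes. Unchanged injury could wrongly clear an essential enzyme.

Your schedule suits a different question. Soaking day-6 larvae in 20 µM ordinary morpholino, for 24 hours before and throughout a challenge, gives useful partial knockdown in pinocytic mid-intestinal enterocytes. Enough escapes their endosomes without a carrier, but uptake is confined to them. A fluorescein-tagged oligo should mark that segment and leave the liver unlabelled. Use a genetic mutant for the hepatocyte question, and reserve the bath for genes whose action you can score in the mid-intestine.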